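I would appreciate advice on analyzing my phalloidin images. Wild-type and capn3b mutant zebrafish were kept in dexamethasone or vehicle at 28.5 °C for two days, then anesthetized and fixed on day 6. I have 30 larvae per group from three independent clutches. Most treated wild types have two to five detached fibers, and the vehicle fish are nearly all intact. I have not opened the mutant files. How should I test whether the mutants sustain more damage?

This assay runs into trouble when treated larvae come out of the dish with essentially no detachment, probably because they have been too inactive to strain their muscle. Genotypes then tie at zero, and it takes about an hour of swimming at 39 °C before fixation to separate them. Your treated wild types already show mild damage above a clean vehicle baseline. There is room to see either an increase or a decrease, so analyze the samples as they are.

Have someone code all the files, including those you have seen. In the same somites of every fish, count fibers that have recoiled from a boundary and left a gap. Group the larvae into those with none, one to six, and seven or more. Compare treated mutants with treated wild types by chi-square, or by an exact test if expected counts are small, and check that the direction holds in each clutch. Examine the vehicle-treated mutants for damage unrelated to the steroid. Report the outcome as spontaneous detachment during dexamethasone treatment.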